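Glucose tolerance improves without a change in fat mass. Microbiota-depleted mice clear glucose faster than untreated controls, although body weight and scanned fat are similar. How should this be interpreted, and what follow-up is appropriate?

Faster clearance is a recognised effect of microbiota depletion, but scans alone cannot establish that fat mass is unchanged. NMR scanners such as EchoMRI can variably count the contents of an enlarged germ-free caecum as fat. Whether this happens after antibiotics is uncertain, but your depleted mice may be leaner than they appear.

Glucose handling can also change independently of adiposity. The main candidates are increased GLP-1 secretion, better insulin sensitivity with lower hepatic glucose output, and greater glucose use by a gut deprived of butyrate. A tolerance test alone cannot separate them.

First check the existing curves by calculating the area above baseline, since lower fasting glucose can resemble faster clearance. Review food and water intake too, as mice often avoid antibiotic water. An enlarged caecum can conceal tissue loss, so remove and weigh it at the cull. Then have a blinded colleague dissect and weigh the inguinal, visceral and brown fat, and judge adiposity from those weights. Neither subtracting caecal weight nor rescanning without the caecum reliably corrects scanned fat.

In the live mice, compare oral and intraperitoneal tests a week apart, after a five to six hour fast. Give a fixed dose, such as 50 mg per adult mouse, follow glucose for two hours and measure insulin at 0, 15 and 30 minutes. An advantage confined to oral dosing suggests incretins or slower emptying and absorption. Higher early insulin points towards secretion, so measure active GLP-1 in plasma collected with a DPP-4 inhibitor. Improvement by both routes with equal or lower insulin favours sensitivity, which warrants an insulin tolerance test.

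If these are inconclusive, measure labelled 2-deoxyglucose uptake, including the caecum, colon and brown fat. Reversal after recolonisation, replicated across cages, would support a microbial cause, although excluding direct drug effects requires antibiotic-treated germ-free controls.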